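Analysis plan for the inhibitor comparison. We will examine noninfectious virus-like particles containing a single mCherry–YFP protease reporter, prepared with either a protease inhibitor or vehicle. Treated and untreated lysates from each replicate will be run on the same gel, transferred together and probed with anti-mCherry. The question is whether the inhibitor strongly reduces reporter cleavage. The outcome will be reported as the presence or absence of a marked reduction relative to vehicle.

Uncorrected anti-mCherry ratios track broad changes in cleavage among samples that are blotted alike. Their weakness concerns absolute extent. For these reporters in particle lysates, they fall several-fold below anti-GFP ratios, which agree better with transfer-free release imaging. A claim about the percentage of molecules cut would therefore call for the YFP half and a transfer-free assay as well.

Our comparison involves one reporter, with both conditions on one membrane, and it seeks only a large relative effect. The standard analysis is appropriate.

For each lane, we will measure the background-subtracted free mCherry signal, P, and the uncleaved fusion signal, U, at an unsaturated exposure. We will calculate P/(P + U) and compare each treated sample with the vehicle sample on its own blot. All replicate pairs will be shown, with the axis labelled as an anti-mCherry signal ratio. No correction will be applied, and no absolute cleaved fraction will be claimed.

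A large, consistent drop from the vehicle value will be reported as a strong reduction in cleavage by the inhibitor.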